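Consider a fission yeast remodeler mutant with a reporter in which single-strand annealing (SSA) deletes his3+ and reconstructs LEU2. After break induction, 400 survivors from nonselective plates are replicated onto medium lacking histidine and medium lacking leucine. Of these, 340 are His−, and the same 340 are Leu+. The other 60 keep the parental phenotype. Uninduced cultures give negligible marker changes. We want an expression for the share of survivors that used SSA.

Annealing produces a DNA junction, whereas scoring also requires growth. A clone can achieve the first without the second and appear His− Leu−, which is why that class needs sequencing whenever it occurs.

Let N count survivors, P count His− Leu+ colonies, and D count double negatives, of which a fraction f carries the annealed product. Adding visible and hidden events gives SSA = (P + fD)/N.

Here every His− colony grew without leucine, so D = 0 and f drops out. The ordinary plate estimate stands without additional sequencing: 340/400, or 85%.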